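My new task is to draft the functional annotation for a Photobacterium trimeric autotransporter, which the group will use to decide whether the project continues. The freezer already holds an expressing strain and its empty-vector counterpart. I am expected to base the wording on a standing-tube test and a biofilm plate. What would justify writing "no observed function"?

Two negatives wouldn't justify it. A P. damselae strain gives those same negatives with either of two adhesins, although its pellets then disperse more slowly. Family membership doesn't guarantee that mine will, so I need to measure it.

I'll pellet matched cultures, roll them intact beneath their supernatant, and track its OD600 for two hours, checking afterward that fully resuspended totals agree. A lag wouldn't demonstrate cell-to-cell binding. If the expressing strain lags reproducibly, I'll annotate the protein as "increases resistance to pellet dispersal" and recommend continuing.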